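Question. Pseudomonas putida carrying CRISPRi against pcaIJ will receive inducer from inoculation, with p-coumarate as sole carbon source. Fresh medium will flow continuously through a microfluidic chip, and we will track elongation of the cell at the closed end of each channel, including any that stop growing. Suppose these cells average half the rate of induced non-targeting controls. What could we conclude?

Model answer. Substrate exhaustion is the obvious worry, but continuous flow excludes it.

A costly change is imposed from the outset, which often lets the least affected individuals become the majority. Candida deletion clones, for instance, can all lose one parent's variants across much of a chromosome, possibly because only such cells survive. In a shared well, weakly repressed Pseudomonas may similarly prevail, which could explain why induction at inoculation slows growth less than induction in early exponential phase.

Such enrichment requires fast growers to gain a larger share of the measurement. Here each channel contributes one cell, however often it divides. Keep the schedule, average across channels, and conclude that this guide halves the mean elongation rate under these conditions.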